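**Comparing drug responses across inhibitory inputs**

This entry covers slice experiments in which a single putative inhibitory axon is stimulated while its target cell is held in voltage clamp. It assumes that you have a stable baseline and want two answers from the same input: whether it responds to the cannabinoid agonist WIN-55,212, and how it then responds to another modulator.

1. Maintain 10-12 ml/min and about 32 °C over submerged 300 µm slices, because recovery under other conditions needs piloting.
2. Limit 1 µM WIN to 2 minutes. Partial suppression identifies sensitive inputs, whereas plateau-length applications of this lipophilic drug reverse poorly.
3. Rinse for about 5 minutes. Omit CB1 antagonists, since they would occupy the receptors during your next test.
4. Confirm a stable return to baseline before adding the second modulator, because supporting evidence is still scant. Failing that, rinse longer or discard the recording.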